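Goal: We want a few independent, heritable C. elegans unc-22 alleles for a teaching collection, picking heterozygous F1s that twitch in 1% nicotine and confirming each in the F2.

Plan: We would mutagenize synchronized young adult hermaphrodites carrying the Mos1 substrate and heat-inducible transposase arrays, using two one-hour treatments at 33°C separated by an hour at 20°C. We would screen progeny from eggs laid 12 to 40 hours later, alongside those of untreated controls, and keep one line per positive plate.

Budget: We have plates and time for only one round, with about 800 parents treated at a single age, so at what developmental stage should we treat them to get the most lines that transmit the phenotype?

An insertion gives us a line only if it arises in a germ cell that contributes to an egg we collect, so the stage has to suit our window of 12 to 40 hours. A young adult has finished making sperm and has a large stock of nuclei in meiotic prophase on their way to becoming oocytes. Those nuclei should supply the eggs laid over the next day or two, while embryos already in the uterus during the heat shock will mostly be laid before we start collecting.

Treating larvae is tempting because an insertion in a dividing germ cell could be copied into several progeny. However, those progeny would all carry the same allele, and we keep only one line per plate. Younger larvae also offer fewer germ nuclei and would lay little within our window. L4 animals are a closer call, since we might expose both the sperm and oocyte lineages. But sperm production is sensitive to heat, so we would risk smaller broods for an uncertain gain in transposition. Older adults have the opposite problem, as they would be running out of sperm during collection.

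We could also be misled by an F1 that twitches because of somatic insertions and transmits nothing. That is mainly a risk when the embryo itself is heated, which our delay largely avoids, and the F2 check will remove any such cases. The untreated controls will show whether twitchers were already arising in the stock. Nor do we need homozygotes for detection, because nicotine reveals the loss of a single copy of unc-22.

The remaining uncertainty is yield. Mos1 is a much weaker mutagen than EMS, and even a target as large as unc-22 will be hit rarely. If each parent gives us a few dozen progeny in the window, we will have a few tens of thousands of F1s, which makes a few alleles plausible without guaranteeing them. Nothing about another stage gives us good reason to expect more.

We can be fairly confident in the stage, though less so in the final count. We should treat all 800 as young adults, as planned.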